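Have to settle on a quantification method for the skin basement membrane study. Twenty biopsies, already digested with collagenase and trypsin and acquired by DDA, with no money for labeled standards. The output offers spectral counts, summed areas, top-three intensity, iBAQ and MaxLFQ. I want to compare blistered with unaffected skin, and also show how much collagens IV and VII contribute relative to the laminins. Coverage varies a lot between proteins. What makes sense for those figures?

Use MaxLFQ to compare blistered with unaffected skin, and iBAQ for the composition figure. MaxLFQ compares the same peptides across samples, so it tolerates uneven coverage, but it isn't designed to compare different proteins. iBAQ adjusts for the number of theoretical peptides, giving a rough molar estimate.

1. Check the search first. Collagenase creates nontryptic ends, so try a semispecific search with variable hydroxyproline at 1% FDR. If the collagenase supernatant was discarded, much of the collagen went with it, and the composition figure can only describe the residue. In a whole digest, collagen IV can rival the laminins in peak area even with a tryptic search and low coverage, probably because its NC1 domains survive collagenase. Skin may behave differently, so check for strong NC1 peptides and an α1:α2 ratio near 2:1. If the signal is weak, look for incomplete solubilization before blaming collagenase.

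2. For the group comparison, use match between runs and a minimum ratio count of two. Keep proteins measured in about 70% of either group, log2 transform, and test in limma with FDR correction, pairing by patient where applicable. Report proteins absent from one group separately instead of imputing a fold change.

3. For composition, standard iBAQ can underestimate the collagens even when their signal is strong, because it counts helical peptides that collagenase destroyed. I'd recalculate it for IV and VII using only their noncollagenous domains, for both the summed intensity and the theoretical peptide count.

4. Account for chain stoichiometry. Sum the chains within each family and divide by three to estimate trimers, counting shared peptides once. Collagen VII needs the same division, even though it appears as one entry. Plot each biopsy's collagen to laminin ratios on a log scale, labeled as estimates.

Top-three intensity on those same domains is a good cross-check, and I'd prefer it if coverage remains very patchy, provided each protein has three good peptides. If the methods disagree severalfold, report only broad rankings. Skip spectral counts, which are noisy at low abundance, and raw summed areas, which favor large proteins.

Before interpreting differences, check that blistered biopsies retained both roof and floor, since losing either can mimic protein loss. Also try normalizing to stable dermal proteins, because blood and inflammatory cells can dilute the matrix signal.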